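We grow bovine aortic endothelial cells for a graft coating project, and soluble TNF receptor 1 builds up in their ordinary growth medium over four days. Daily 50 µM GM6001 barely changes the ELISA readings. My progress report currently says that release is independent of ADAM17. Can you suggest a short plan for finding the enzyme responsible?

Hold that sentence back. Slow, unstimulated release can require ADAM17 yet survive high, repeated GM6001 doses. Whether this happens in bovine endothelium is uncertain, so test it genetically.

Establish two stable knockdowns with different shRNAs against bovine ADAM17, verifying protein loss before and after collection. Using receptor per cell, calculate 1 − (knockdown ÷ non-targeting control). Reductions with both implicate ADAM17. Exclusion requires strong depletion and a confidence interval ruling out a meaningful fall. For support, check whether overexpressed TIMP-3 lowers release without killing cells while TIMP-1 and TIMP-2 do not.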